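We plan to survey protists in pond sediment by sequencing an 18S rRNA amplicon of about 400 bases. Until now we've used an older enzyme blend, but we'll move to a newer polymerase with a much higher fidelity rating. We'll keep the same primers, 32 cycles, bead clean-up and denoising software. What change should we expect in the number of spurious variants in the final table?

Your forecast would rest on a number that describes one source of false results, while the total has at least two. Reducing the source that is already corrected afterwards gains little, and the other source is free to move either way.

Higher fidelity should mean fewer miscopied bases in your raw reads, but denoising removes most of those anyway. Your sediment also contains many related 18S genes, so a half-finished strand can prime on another species' template. Software misses many such chimeras. If the new enzyme makes more, your table will gain false protists just when you believe it has become cleaner.

In bacterial 16S V4 work, fidelity fails to predict chimera rate: an enzyme with half the base errors can give around 8% chimeras where another gives 1%. That comes from one laboratory, and nobody knows the reason, so for 18S I can only suspect a similar mismatch and can't give you a direction.

To settle it, mix known 18S sequences, including some close relatives. Amplify that mock and a few sediment extracts with both enzymes at 32 cycles and at a lower number. Score mock reads against the references and all their two-parent chimeras, then calculate denoised base errors on the remainder. Switch only if the new enzyme holds up on chimeras, errors and yield.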